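Dear Tomas,

A marmoset's sperm can glow even though PCR finds no fluorescent transgene in them. Littermates exchange blood stem cells before birth, and immune cells from a transgenic sibling possibly deposit the protein. The evidence is thin, but the glow could mislead a breeder.

In plant roots, a red reporter meant to stay inside the endoplasmic reticulum partly escapes into neighbouring cells, which then seem to express it. In each case, fluorescence is taken to certify something about a cell that need not be true. Your project invites that step too.

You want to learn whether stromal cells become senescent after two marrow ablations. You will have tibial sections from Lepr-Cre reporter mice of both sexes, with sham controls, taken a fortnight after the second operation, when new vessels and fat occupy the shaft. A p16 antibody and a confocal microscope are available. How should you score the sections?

Your only guide to cell type is a colour switched on in the past, and a lasting mark can turn up where its original meaning no longer holds. The misleading cells here, like the sperm and the root's neighbours, really do glow: they are adipocytes descended from stroma. Because they inherit an activated reporter gene, confining the protein better would achieve nothing.

After repeated injury, these adipocytes carry most of the lineage's p16 and SA-β-gal, so pooling reporter cells would make a change of fate look like stromal senescence. Stain p16 alongside perilipin and LepR antibody. Use z-stacks, since a fat cell's flattened nucleus can pass for a stromal neighbour's. Count total and positive cells separately for adipocytes and perilipin-negative, LepR-positive stroma, keeping the sexes apart. Your claim needs, at minimum, a higher positive fraction within stroma than the shams show.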